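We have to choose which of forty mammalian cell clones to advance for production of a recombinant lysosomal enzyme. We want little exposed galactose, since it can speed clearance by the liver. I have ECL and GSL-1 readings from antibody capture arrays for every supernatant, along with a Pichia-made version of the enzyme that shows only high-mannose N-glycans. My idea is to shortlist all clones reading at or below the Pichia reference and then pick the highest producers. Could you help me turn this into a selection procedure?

The usual approach treats a galactose-free reference as the floor of the assay, but your reference may be nowhere near the floor. Yeast glycoprotein with only high-mannose N-glycans can bind ECL, GSL-1 and EEL, and can beat a galactosylated form on both lectins you use. You could shortlist the very clones you meant to reject. The effect is thinly documented and varies between laboratories, so test your reference against the controls below.

First, secure comparable measurements. Capture with an antibody recognizing an unmodified peptide epitope, after oxidizing and blocking its glycans. If that epitope withstands it, boil the supernatants in 0.5% SDS for ten minutes and dilute into nonionic detergent to release bound glycoproteins. Match capture using an antibody probe, and compare clones only at dilutions where more input gives more signal.

Second, and most importantly, replace the reference with digested enzyme from your clones. Apply β1-4-galactosidase for ECL, and α-galactosidase together with α-N-acetylgalactosaminidase for GSL-1. PNGase F also works if the ligands are N-linked. Keep mock-treated portions, establish removal by an independent method, and measure capture again.

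Third, compute mean + 3 × standard deviation from replicate digested wells, separately for each lectin. Look into any control well above buffer-only spots before accepting it. Flag clones that exceed this limit and lose signal upon digestion.

Fourth, test all forty with microvirin, or with the less selective ConA or GNL. Lysosomal enzymes often carry high-mannose glycans, and binding by these probes makes ECL and GSL-1 ambiguous, so you could also discard a good clone wrongly. Let galactosidase sensitivity or mass spectrometry decide whether galactose is present. A drop after Endo H suggests high-mannose or hybrid glycans, whereas competition with free sugar cannot tell you which glycan was bound.

Finally, rank the clones without confirmed galactose signal by yield, and verify the finalists by mass spectrometry.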